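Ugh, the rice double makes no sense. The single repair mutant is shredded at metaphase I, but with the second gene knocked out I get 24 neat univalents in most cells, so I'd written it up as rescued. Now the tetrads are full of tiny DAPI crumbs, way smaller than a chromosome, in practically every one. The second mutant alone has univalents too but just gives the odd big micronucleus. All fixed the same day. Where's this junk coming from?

Most likely the crumbs are broken chromosomes, and the double isn't fully repairing its breaks. A damaged univalent can look neat at metaphase I, probably because cohesion holds the pieces against the sister chromatid, and some only fall away when sisters separate at anaphase II. Your second mutant shows what univalents alone produce, which is the odd big micronucleus. I'd change "rescued" to "milder metaphase I phenotype" for now.

Go back to the same fixation and score anaphase I, metaphase II and anaphase II separately, aiming for about 50 cells each across several plants, alongside both singles and wild type. Let anaphase II decide, as earlier stages can overestimate rescue. Count fragments per cell too, since partial repair can still leave every cell damaged. Take z-stacks, as small pieces are easily missed. Fragments appearing at the anaphases, beyond the second mutant's level, would support hidden damage, and centromere FISH should show that most lack a centromere. Bridges would suggest that faulty joining or unresolved links contribute too.

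If both divisions really are clean, consider tetrads degenerating afterwards, which should give misshapen cells with collapsing nuclei. Organelle DNA also makes tiny DAPI specks, but should show in your controls at the same exposure.

The decisive test of their origin is to remove meiotic breaks from the double with spo11-1 or pair1. If the crumbs vanish, they come from those breaks, and if they persist, look at replication damage. Meanwhile, gamma H2AX staining at early prophase will tell you whether the double still makes plenty of breaks.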